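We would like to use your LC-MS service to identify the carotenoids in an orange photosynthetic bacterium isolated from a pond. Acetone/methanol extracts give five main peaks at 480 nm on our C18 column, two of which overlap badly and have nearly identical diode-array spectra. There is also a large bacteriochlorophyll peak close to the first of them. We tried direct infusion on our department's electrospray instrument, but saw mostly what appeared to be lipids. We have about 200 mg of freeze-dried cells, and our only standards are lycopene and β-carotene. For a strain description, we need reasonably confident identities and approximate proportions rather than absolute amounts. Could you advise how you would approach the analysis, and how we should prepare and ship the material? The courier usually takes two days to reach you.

We would use LC with diode-array detection and positive-ion APCI MS, and 200 mg should be ample. Your infusion result is unsurprising, as lipids readily suppress carotenoids in electrospray.

1. We would extract 10 to 20 mg portions, briefly rehydrated, in acetone/methanol (7:2) with BHT until the pellet is colourless.
2. A C30 column with a methanol/MTBE gradient should improve the separation. Your overlapping pair probably share a chromophore but differ in their end groups. Different masses would support that, while equal masses and a near-UV cis peak would suggest geometric isomers.
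3. If bacteriochlorophyll or lipids still interfere, we would mildly saponify one portion and compare it with untreated extract, since alkali cleaves esters and alters some carotenoids.
4. Assignments would combine accurate mass, fragmentation, absorption spectrum and retention. Peaks without a matching standard would be reported as putative. An extract of a related type strain with published pigments is an inexpensive way to strengthen them, although a new compound would need NMR and more cells.
5. Approximate proportions would come from absorbance peak areas at each pigment's maximum, corrected with published absorption coefficients, because MS response varies too much between compounds.

Please send about 100 mg as dry cells, which travel better than extracts, and keep the rest at −80 °C. Use a tightly sealed vial, flushed with nitrogen or argon if possible, wrapped in foil and bagged with desiccant. Enough dry ice for four days is safest, although cold packs are usually adequate for thoroughly dry cells. Dispatch on a Monday or Tuesday, and check the import requirements if the parcel crosses a border, since freeze-dried cells may be viable.

Please also include your chromatogram, peak spectra and HPLC method, the closest 16S relative, and any biosafety information. We would like the growth conditions too, as oxygen, light and culture age all affect the proportions and should appear in your description.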